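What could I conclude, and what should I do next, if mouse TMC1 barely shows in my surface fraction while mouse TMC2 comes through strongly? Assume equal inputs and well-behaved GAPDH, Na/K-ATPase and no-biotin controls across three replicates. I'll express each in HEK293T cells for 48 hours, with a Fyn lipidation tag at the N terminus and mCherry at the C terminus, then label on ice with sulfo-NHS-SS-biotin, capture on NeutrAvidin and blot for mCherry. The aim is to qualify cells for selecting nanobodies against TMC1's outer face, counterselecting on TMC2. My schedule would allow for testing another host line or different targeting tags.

With equal inputs and three consistent replicates, poor expression or a bad pull-down would be an unlikely explanation, provided full-length TMC1 is clear in the input. Clean GAPDH argues against widespread leakage, Na/K-ATPase shows that labeling and capture worked, and the no-biotin lane excludes sticking to the beads. You could trust that less TMC1 is being captured through biotin.

Getting from there to less TMC1 on the surface requires the two proteins to label comparably. The reagent needs accessible primary amines, which here means extracellular lysines, since the N terminus should be cytoplasmic and acylated. These paralogs have limited exposed loops that differ in sequence, and lysines can be shielded by folding, glycans or the membrane. None of your controls measures that difference, and counting lysines would not establish accessibility. TMC1 could be at the surface and label poorly.

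Retention inside the cell remains very plausible, because TMC proteins commonly stay in the endoplasmic reticulum of cultured cells and a Fyn anchor does not guarantee export. Yet if labeling is the problem, screening hosts and tags with the same assay could use up your schedule rejecting usable cells. Peripheral mCherry would not settle it either, as reticulum just beneath the plasma membrane can look much the same.

What your selection needs is an outer face that a binding protein can reach, so test that before changing host or targeting tag. Insert an HA epitope into a predicted extracellular loop of each construct, trying two corresponding positions because an insertion can be hidden or disrupt folding. Stain unpermeabilized cells on ice and run flow cytometry, gating on live cells at matched mCherry, with your HA-free constructs setting background.

If TMC1 stains clearly, keep HEK293T and the Fyn tag and select on the original construct, counterselecting on TMC2. If TMC2 stains and TMC1 fails at both positions, poor delivery becomes the best reading, and your spare time should go to other tags or another host, scored by that same staining.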